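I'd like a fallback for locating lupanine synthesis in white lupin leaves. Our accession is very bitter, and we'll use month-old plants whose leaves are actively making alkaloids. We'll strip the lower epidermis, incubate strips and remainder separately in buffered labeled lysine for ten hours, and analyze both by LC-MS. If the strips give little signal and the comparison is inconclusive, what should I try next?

Many would blame a low-alkaloid line, but your bitter, productive plants dispose of that. Look instead at the order of operations, which asks a tissue to perform after being torn from its support. Cells treated that way may lose their products, and a real source can then look idle.

In narrow-leafed lupin, isolated epidermis loses almost all its alkaloids within hours, and we don't know why. For white lupin this is only a suspicion. Test it by comparing unlabeled lupanine in fresh and incubated strips, where a steep fall would discredit the negative result.

For your fallback, deliver the label through the petiole of an intact leaf, starting at 5 mM, and strip and freeze at harvest. Take at least three leaves at 0, 6, 10, 18 and 24 hours. Ask which fraction leads in amount and percentage of labeled lupanine, and whether its labeled lysine explains the lead. Then check the location by mass spectrometry imaging of early samples.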